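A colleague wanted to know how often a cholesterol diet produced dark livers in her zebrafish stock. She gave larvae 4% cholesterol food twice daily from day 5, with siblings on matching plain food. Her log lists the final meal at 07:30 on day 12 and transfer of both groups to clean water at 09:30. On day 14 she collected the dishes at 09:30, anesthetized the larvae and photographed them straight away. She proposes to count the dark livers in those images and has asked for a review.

The routine approach is to photograph larvae once and count the dark livers, and its weakness is that it undercounts when they have eaten recently. Cholesterol-induced opacity builds over about two days without food, so images taken within a day of a meal can miss a quarter to a third of responders.

Her log rules out that problem. The larvae left their food on the morning of day 12 and were photographed 48 hours later. She should use the images she has. Further waiting has no established benefit, and prolonged starvation can itself make a liver fatty.

The analysis can proceed as she intended.

1. Confirm that both groups were photographed under transmitted light with identical illumination, exposure and white balance.
2. Hide the diet labels and classify each liver as dark or clear.
3. Outline the liver and a patch of neighboring muscle, then divide the liver's mean gray value by the muscle's. Smaller values mean greater opacity.
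4. Restore the labels. For each diet, divide the number of dark livers by the number scored, and present the individual ratios alongside that proportion.
5. Check that the plain-food siblings stayed clear. They went equally long without eating, so clear livers in that group argue against starvation alone as the explanation.
6. Verify lipid accumulation with Oil Red O in a subset fixed at imaging, or in the next batch raised on the same schedule.
7. Report the counts as fasting-associated steatosis after 48 hours without food, giving the strain, diet and age.

Her conclusions should stay within what the pictures can show. Darkness does not reveal which lipid is present, nor does it demonstrate inflammation or fibrosis, and another strain may respond differently. Within those limits, her single imaging session is a sound basis for the count, and the schedule needs no change.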